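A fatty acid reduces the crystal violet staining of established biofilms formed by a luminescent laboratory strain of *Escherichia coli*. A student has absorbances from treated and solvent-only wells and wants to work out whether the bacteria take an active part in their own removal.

Staining records biomass loss from any cause. Roughly, loss = direct action + cellular response, so isolating direct action requires eliminating the response. Preservative azide doses may not do that: *Salmonella* biofilms can need about 6% (w/v) for 2 hours. Transfer between species is uncertain, so titrate highly toxic sodium azide across 0.5–10%, reading luminescence every 15 minutes. Maintain the lowest dose that holds light at background, and confirm that it preserves biomass. Loss that disappears under azide and returns after washout then points to a cellular response.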